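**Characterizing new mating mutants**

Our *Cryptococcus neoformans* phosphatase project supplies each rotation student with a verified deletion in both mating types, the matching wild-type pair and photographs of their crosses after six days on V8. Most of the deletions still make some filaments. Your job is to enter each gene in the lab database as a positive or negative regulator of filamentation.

Ranking mature fringes is customary, but it can invert the answer, because repressor mutants may filament by about 8 hours and look weak later.

1. Spread diluted crosses at equal densities on V8-coated slides, so interior cells lie apart.
2. Inspect at roughly 8, 18 and 44 hours to catch onset.
3. Count interior filaments per cell, since edges can lose their lead.
4. Enter "negative" for earlier, more abundant filaments than wild type, and "positive" for later, scarcer ones.
5. Check against parallel spots, because other groups' findings are mixed.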